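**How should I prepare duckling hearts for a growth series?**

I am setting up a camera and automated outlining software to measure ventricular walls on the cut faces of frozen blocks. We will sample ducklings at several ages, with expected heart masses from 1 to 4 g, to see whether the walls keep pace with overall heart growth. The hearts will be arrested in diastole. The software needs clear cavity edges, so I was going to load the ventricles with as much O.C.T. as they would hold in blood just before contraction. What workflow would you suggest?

**Best answer**

You can get clear edges with around a third of that volume, and your planned amount risks destroying the wall you want to trace. The right ventricle may hold the injection perfectly well and then split as it freezes. This can happen even at one stroke volume, most likely because the water in O.C.T. expands when the thin wall is becoming too stiff to accommodate it. Software cannot recover a trustworthy thickness from a ruptured wall.

Start by weighing every heart. With mass M in grams, its estimated stroke volume is 0.175 × M^1.05 mL, and **each ventricle should receive half of that estimate**. Your 1 g hearts will take about 0.09 mL per ventricle and your 4 g hearts about 0.38 mL. If you put in too much, pull it back into the syringe before freezing.

Next, rehearse with a few extra hearts from both ends of your age range. The half-volume figure is a rule of thumb, and neither the ideal fraction nor the cause of tearing is settled. Freeze these hearts exactly as you will the others, cut them and inspect the right free wall for breaks or stray medium. Decrease the fraction if it tears. Where a chamber has closed up, make sure nothing is leaking before you add more. Settle on a single fraction for the whole series so that differences in filling do not masquerade as growth.

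Orient each heart along its long axis before it freezes, as a tilted cut overstates thickness. Remove transverse slices of 500 micrometres, capturing a calibrated image each time with the block still on its holder.

Follow the images toward the apex and keep the last consecutive pair in which the muscular right atrioventricular valve appears. Check them by eye and discard torn specimens. In each image, have the software average ten thicknesses distributed along each free wall. Finally, obtain the total section area A and divide the averages by 2 × √(A/π).

This gives you a size-adjusted index for comparing ages. Avoid presenting it as the living end-diastolic thickness.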